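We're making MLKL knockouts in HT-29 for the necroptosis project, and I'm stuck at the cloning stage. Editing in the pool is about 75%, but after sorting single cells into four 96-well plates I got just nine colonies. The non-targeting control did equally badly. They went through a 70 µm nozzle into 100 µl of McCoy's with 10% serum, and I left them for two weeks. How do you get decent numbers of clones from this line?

Sorting stress followed by two weeks alone in plain medium is my best bet. Your control did equally badly, so MLKL loss isn't the problem. I'd change these, in order:

- Sort more gently. Use a 100 µm nozzle at about 20 psi, a low flow rate, single-cell mode and a viability dye.
- Give the cells more support. Sort into 150 to 200 µl of 50% conditioned medium with 20% final serum. Collect it from subconfluent HT-29 after 24 to 48 hours and pass it through a 0.22 µm filter.
- Check the aim. Have the operator test deposition on a lid at all four corners, then spin the sorted plates at 100 g for a minute.
- Start with healthy cells. Harvest at 60 to 70% confluence, several days off selection, using Accutase or TrypLE. Strain them, since HT-29 clump, and sort promptly.
- Limit evaporation and wait longer. Fill the outer wells with PBS, replace half the medium weekly and allow three weeks.

On the same day, plate two or three plates by limiting dilution at 0.5 cells per well in the same medium. About 30% of wells should receive exactly one cell, and if those grow while sorted cells don't, the sorter is responsible. Put 100 cells in one well per plate to help you focus, and mark wells with a single colony around day five to seven.

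As a fallback, seed 200 to 500 cells per 10 cm dish and pick isolated colonies with cloning cylinders after about two weeks. HT-29 form compact colonies that pick well, though mixed ones will need recloning.

Meanwhile, expand your nine, since at 75% editing they may include several knockouts. Confirm by sequencing and MLKL blot, bearing in mind that HT-29 are roughly triploid, then test resistance to TNF, Smac mimetic and zVAD. Aim for three independent clones, and check that they retain RIPK3, because losing it would mimic your knockout.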